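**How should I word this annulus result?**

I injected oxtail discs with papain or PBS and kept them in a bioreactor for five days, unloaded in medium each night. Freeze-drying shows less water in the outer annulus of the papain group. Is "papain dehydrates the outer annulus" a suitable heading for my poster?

**Best answer:** You cannot tell yet. Control outer annulus can gain water in culture, so papain discs may look dry while sitting near their native level. Repeat with each tail's discs randomized to PBS, papain and day 0, sampling the last group at dissection. Compare both cultured groups with day 0, accounting for tail. Keep your heading only if papain falls below fresh tissue. If PBS discs rose, report that gain. This swelling rests on little evidence and labs disagree, so check it first with a few fresh and PBS discs.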